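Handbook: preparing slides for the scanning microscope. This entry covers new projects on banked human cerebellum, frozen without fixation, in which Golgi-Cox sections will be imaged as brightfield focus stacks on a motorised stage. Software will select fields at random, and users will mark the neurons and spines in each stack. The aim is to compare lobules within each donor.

Automated sampling can only find what has stained. Bench impregnation for a month shows about one neuron for every four seen near freezing, and a 37 °C incubator leaves spines almost invisible.

1. Thaw and cut 3 mm slabs, so that all lobules have the same penetration distance.
2. Cover with 1% potassium dichromate, 1% potassium chromate and 1% mercuric chloride. Wear gloves and collect the waste, because the solution is toxic.
3. Stand the jars in ice water, away from light. This step matters most for yield. A 4 °C refrigerator forfeits around a fifth of the neurons. Slower tissue self-digestion may explain the benefit, though that is unproven.
4. Change the solution on days 1, 8, 15, 22 and 28 to keep the reagents fresh.
5. Collect on day 30. Neuron numbers are similar by day 15, but spines and branches need the remaining time.

Maximum visible dendritic reach will be about 15% less than on the bench. Accept this for counting projects, and put every lobule through the same ice bath schedule.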